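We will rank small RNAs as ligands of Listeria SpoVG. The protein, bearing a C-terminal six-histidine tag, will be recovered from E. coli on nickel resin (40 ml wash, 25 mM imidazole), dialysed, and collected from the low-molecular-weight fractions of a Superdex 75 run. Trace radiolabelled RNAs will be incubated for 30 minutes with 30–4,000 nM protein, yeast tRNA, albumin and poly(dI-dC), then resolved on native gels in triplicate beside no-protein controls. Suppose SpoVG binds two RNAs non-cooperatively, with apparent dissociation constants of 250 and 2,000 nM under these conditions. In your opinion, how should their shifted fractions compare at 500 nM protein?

Nickel purification from E. coli can carry along Hfq, whose histidine-containing tails bind the resin and which binds many small RNAs at nanomolar concentrations. A 25 mM imidazole wash would not guarantee its removal. To explain these shifts, however, it would also have to follow SpoVG through gel filtration. Hfq is a stable hexamer of roughly 67 kDa, larger still with RNA bound, and elutes early from Superdex 75, well ahead of a SpoVG dimer of roughly 25 kDa. Collecting the low-molecular-weight fractions therefore makes it an unlikely source of the binding.

With trace RNA, the fraction bound is the protein concentration divided by the sum of that concentration and the dissociation constant. The apparent constants already include the effect of the competitors. At 500 nM protein, the tighter ligand should be 500/750, or about 67% shifted, and the weaker one 500/2,500, or 20% shifted. The eightfold affinity difference thus gives about a 3.3-fold difference in shifted fraction, which triplicate gels should readily resolve.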